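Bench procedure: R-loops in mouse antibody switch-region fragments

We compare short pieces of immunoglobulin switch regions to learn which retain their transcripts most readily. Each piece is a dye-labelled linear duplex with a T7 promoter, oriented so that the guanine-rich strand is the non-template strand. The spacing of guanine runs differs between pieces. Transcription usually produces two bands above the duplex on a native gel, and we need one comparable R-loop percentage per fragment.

Base the comparison on undigested samples. A stable G-quadruplex (G4) in the displaced strand can make an R-loop partly resistant to RNase H, so scoring only digestible material penalises fragments with short G4 loops.

1. Transcribe all fragments for the same recorded time, because the proportions of the products change. Keep untranscribed DNA as a reference.
2. Set up a reaction containing 1 mM ITP and 4 mM GMP without GTP. The weaker hybrid should eliminate both shifts.
3. Set up another with 7-deaza-GTP and GMP replacing GTP. This should eliminate the slower R-loop, which contains a DNA:RNA G4, and spare the faster, which contains a DNA G4.
4. Prepare a G4-only marker in 100 mM KCl and 40% PEG-200, cooling the DNA from 95 °C at 1 °C per minute. It should sit just above duplex and yield mainly the faster R-loop when transcribed, distinguishing folding alone from R-loop formation.
5. Stop a separate 20 µL reaction with about 1 µM competitor promoter DNA, then add 2.5 U RNase H for 5 minutes at 25 °C. This measures resistance, and survival does not disqualify a band.
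6. Quench everything, unheated, with about 10 mM EDTA and 0.08% SDS. SDS releases polymerase that would shift some faster species upward.
7. Resolve the bands on 10% native polyacrylamide at 4 °C for roughly an hour. Excite the DNA dye directly, because stains detect RNA and FRET varies with folding.
8. Calculate R-loop % = 100 × (faster + slower) / total DNA signal in the undigested lane, and record each species. Withhold bands that persist with ITP or match the untranscribed marker. These assignments are indirect, so settle conflicts by testing for labelled RNA.
9. Record resistance separately, dividing the faster band's lane fraction after digestion by its starting fraction.
10. Run digestion time courses at 25 °C and 37 °C beside the marker, since results differ among labs and enzymes. Warmer, longer digestion may clear the R-loops entirely, so no fixed correction applies.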